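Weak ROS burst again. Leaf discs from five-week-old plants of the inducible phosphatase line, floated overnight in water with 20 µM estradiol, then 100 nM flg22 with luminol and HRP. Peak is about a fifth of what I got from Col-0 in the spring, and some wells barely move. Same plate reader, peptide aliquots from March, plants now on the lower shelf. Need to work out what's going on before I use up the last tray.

My best bet is that the induced phosphatase is suppressing the burst, which could be the result I want. Spring Col-0 can't tell me that, though, because the plants, peptide age and possibly the overnight treatment all differ.

I'll use a few plants for one plate: the line and current Col-0, each with estradiol or matched solvent, eight to twelve discs per group, splitting each plant across treatments. I'll add wells with fresh flg22 and with no peptide.

- If only the induced line is weak, it points to the phosphatase. I'll confirm expression and repeat in a second line.
- If the line is weak either way, I'll check for leaky expression or an insertion effect.
- If estradiol weakens both genotypes, I'll drop to 5 µM, keep solvent at or below 0.1%, and rinse before reading.
- If fresh peptide restores the burst, I'll replace the March aliquots.
- If everything is weak, I'll add dilute peroxide to the luminol and HRP. Little light means new reagents, while a strong flash points to the plants and the lower shelf.

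Without matched Col-0, the line with and without estradiol is still worth running. For the flat wells, I'll use a sharp punch and avoid touching or drying the discs. The rest of the tray can wait for that result, and I'll sow both genotypes together today.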